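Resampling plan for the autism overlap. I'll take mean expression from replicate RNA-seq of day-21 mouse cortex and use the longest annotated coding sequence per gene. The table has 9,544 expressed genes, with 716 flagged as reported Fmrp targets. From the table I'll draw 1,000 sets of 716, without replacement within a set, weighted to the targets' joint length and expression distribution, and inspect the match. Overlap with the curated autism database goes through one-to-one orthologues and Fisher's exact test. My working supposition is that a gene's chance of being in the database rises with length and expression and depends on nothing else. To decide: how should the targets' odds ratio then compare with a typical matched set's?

I'll follow one transcript into the table. In the day-21 cortex it has a length and an abundance, and Fmrp may or may not bind it. After extraction it becomes a fixed row, and under the supposition its binding history gives it no extra chance of entering the database. A target and a nontarget with the same length and expression are interchangeable.

Does that survive the draw? A very long, abundant transcript has few peers, and once picked it cannot be picked again. Weighted sampling without replacement can therefore underfill that corner, leaving the targets with a slightly higher odds ratio. But I am drawing only 7.5% of the table, and the targets themselves remain eligible, so every region has enough genes. With weights based on target density relative to background density, I expect a modest shortfall at most. One large enough to matter would show in the planned inspection and could be removed by drawing fixed numbers within joint bins.

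Next the gene must find its human orthologue or drop out. Targets might survive that step somewhat more often, but if I restrict every Fisher table to mapped genes, that mainly changes precision and gives them no particular advantage in odds.

So I expect the targets' odds ratio to be about the same as a typical matched set's, ordinarily within the central spread of the 1,000 values. Because Fmrp targets tend to be long and highly expressed, both should exceed one, and both may be significant by Fisher's test without any Fmrp-specific association.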